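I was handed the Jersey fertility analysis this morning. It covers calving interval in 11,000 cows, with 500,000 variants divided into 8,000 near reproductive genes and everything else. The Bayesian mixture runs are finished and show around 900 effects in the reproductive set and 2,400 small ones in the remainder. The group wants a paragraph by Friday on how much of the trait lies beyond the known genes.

A tiny effect fits almost equally well on its causal variant or on a tightly linked neighbour. Most available neighbours belong to my remainder class, so BayesRC could fill that class even if the reproductive set were complete. Fertility's low heritability makes this more plausible. Switching from counts to variance won't rescue me, since severe leakage can misplace something like a quarter of that too.

Still, I can't simply dismiss the 2,400. Some datasets leak very little, and the reasons for the difference aren't understood. I need a baseline from these Jerseys.

I'll generate phenotypes for all 11,000 cows at our estimated heritability, with the same two classes. The first batch will have causes exclusively in the reproductive set, and later batches will move them outside in steps of 20%. Each batch gets replicate fits and a table of counts by class and component.

Friday's paragraph will name every batch resembling the real table. If the first qualifies, I'll say that these counts leave any contribution beyond the known genes unresolved.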